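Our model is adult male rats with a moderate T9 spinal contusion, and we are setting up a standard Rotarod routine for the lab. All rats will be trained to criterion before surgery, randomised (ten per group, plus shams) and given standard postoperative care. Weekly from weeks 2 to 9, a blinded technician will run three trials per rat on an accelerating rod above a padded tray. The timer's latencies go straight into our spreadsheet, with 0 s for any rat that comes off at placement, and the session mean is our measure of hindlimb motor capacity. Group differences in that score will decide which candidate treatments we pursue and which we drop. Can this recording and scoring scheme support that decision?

Your training, randomisation and blinding deal with unequal starting skill and observer bias, so the remaining issue is what happens between placing a rat on the rod and the timer stopping.

A rat that cannot support itself will drop at once, and zero is a fair score for it. Many such rats would compress group differences, although nine weeks allows time for some recovery after a moderate contusion. A rat could also hang on with its forelimbs and gain time without stepping. Adult males are heavy enough to limit that, but the timer would credit whatever they manage.

A rat can also leave the rod by choice. Each animal gets 24 trials after surgery, and coming off ends the effort with a soft landing. That gives it ample opportunity to learn to step or jump down early, even at placement. Training to criterion shows that it was willing before surgery, but not that it remains so weeks later. Your spreadsheet would record a capable rat that hops off exactly as it records a paralysed one, and a single zero alongside two 90 s runs lowers the mean to 60 s.

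Would that merely add noise? You cannot assume so, because a controlled dismount may be easier for the rats that recover best, and treatments could alter pain or motivation. An effective treatment could then score no better than its control, or even worse. Blinding cannot prevent this, and falling sham scores might warn you without identifying the affected trials. I cannot say how often it will happen, but your records would leave no way to find out.

As written, the scheme cannot safely support dropping treatments, so make two changes. Have the blinded technician classify every trial, including those ending at placement, as a fall, deliberate dismount or passive ride, keeping true falls as scores, ending the time at a ride, and reporting dismounts separately by group instead of averaging them in. Then require agreement from blinded open-field hindlimb scoring before you pursue or drop a candidate.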